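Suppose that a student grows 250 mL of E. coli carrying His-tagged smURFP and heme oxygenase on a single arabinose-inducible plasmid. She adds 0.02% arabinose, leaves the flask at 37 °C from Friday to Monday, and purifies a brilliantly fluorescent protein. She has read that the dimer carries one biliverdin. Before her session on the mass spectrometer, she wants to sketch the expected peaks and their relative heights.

Let the culture make P chains and supply B molecules of biliverdin for attachment. Each chain has one site, so the loaded fraction f can be no larger than the smaller of 1 and B/P. Nothing in this accounting fixes f at one half. If stronger induction raises P more than B, the ceiling on loading falls. Sharing a plasmid does not guarantee balance, because the oxygenase also needs heme from the cell.

Denaturation separates dimers but preserves the covalent attachment. The spectrum therefore contains empty (apo) chains and loaded (holo) chains about 583 Da heavier. If both ionize similarly,

apo:holo = (1 − f):f, and hence f = holo/(apo + holo).

A dimer averages 2f chromophores. One per dimer would give equal peaks, while f above 0.5 requires some dimers to hold two. The procedure follows from these relations.

1. Predict from the induction. At 0.02% arabinose, expect roughly a fifth of chains to be loaded. She should draw the apo peak about four times as tall as the holo peak. Assuming equal peaks would overstate loading two- to threefold.
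2. To raise f, reduce P. Grow a parallel culture at 0.002%, where most chains should be loaded and holo should dominate. Weigh occupancy against yield.
3. Measure each batch by denaturing intact-protein LC-MS. Include the elution of both forms in the summed spectrum, then calculate f from the deconvoluted intensities.
4. To bring f near 1, increase B. Incubate the weakly induced protein at 40 µM with 400 µM biliverdin in PBS containing 10% fetal bovine serum, shaking for 24 hours at 37 °C.
5. Repurify on nickel resin and remeasure, looking for less apo signal and more chromophore absorbance per total protein. Brightness alone cannot give f, because empty chains are dark.

Biliverdin limitation is an inferred explanation, and these rough sizes have little replication behind them. Her own spectra are the test.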